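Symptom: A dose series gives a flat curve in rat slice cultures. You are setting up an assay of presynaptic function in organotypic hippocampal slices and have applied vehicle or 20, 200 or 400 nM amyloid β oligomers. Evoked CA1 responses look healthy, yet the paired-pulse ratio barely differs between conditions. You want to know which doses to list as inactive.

Possible cause: The ratio reflects AMPA receptor behavior as well as release, so it cannot establish that any dose is inactive. Oligomers can enhance release at low concentrations and depress it at high ones. Desensitization of resting receptors may conceal an enhancement, but that proposal awaits replication and may not apply to rat cultures.

Main check: Image FM1-43 unloading or pHluorin responses at each dose and in vehicle. Keep doses separate, since opposite effects could cancel. These signals bypass the receptors and deserve more weight than the ratio.

Supporting check: Bathe treated and vehicle cultures in 100 µM cyclothiazide, matching solvent and timing. Wait at least 10 minutes, collect pairs at 25 and 50 ms, and repeat 30 minutes into treatment. Divide the mean second slope by the mean first slope. A falling ratio with a growing first response suggests more release, and the reverse suggests less.

Required control: Reports conflict on whether blocking desensitization raises the ratio, and cyclothiazide can itself alter release. Run cultures without it for the same duration to separate its effect from drift.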